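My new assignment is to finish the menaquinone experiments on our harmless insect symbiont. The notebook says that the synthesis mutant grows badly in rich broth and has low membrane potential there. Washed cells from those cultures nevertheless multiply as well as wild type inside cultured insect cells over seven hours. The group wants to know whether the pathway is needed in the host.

Above all, I must rerun this with bacteria raised on limiting menaquinone. Any quinone picked up from broth stays in the membrane through washing and keeps cycling. It could be too little for broth yet enough for several divisions in a host cell, so even the low membrane potential doesn't establish depletion.

I'll test dependence in defined medium, then choose a concentration at which the mutant's yield drops but its viability holds. Both strains get that preculture and a fully supplemented counterpart. Each goes onto insect cells with and without added menaquinone, at a dose I'll work out separately because delivery may take much more.

My readout will be log2(final count/count just after entry), which keeps poor entry from looking like poor multiplication. I'll add later samples too.

Should only the depleted mutant stall, and recover with supplement, synthesis probably matters after all. Should it track wild type for many generations, I can call the step dispensable. Such masking has little evidence across species, so my paired precultures must show whether it happens here.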